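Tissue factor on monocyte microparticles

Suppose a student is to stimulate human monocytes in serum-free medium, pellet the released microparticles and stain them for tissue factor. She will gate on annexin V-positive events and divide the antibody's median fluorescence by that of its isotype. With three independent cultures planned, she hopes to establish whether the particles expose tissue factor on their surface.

Her ratio cannot settle the matter. On leukocyte microparticles, expected markers rise to about twofold over isotype at best, and antibodies to unrelated lineages often rise above isotype too. The chief suspicion is that the particles simply hold on to antibody, target or no target, although one might also wonder about debris or aggregates.

She needs to see the tissue factor antibody on particles from at least two cell types verified to lack the protein. Negative sources differ in how much they stain, and a lone quiet one would flatter her sample. All cultures should go through the same collection and spins. Equal particle amounts should then receive the same antibody concentration and be read through the same gate, alongside isotype and antibody-only tubes.

Platelet particles stained for CD41 make a sound positive control. Their staining is specific and runs near tenfold over isotype in an annexin V gate, but that figure is no pass mark for other antibodies.

If the monocyte particles exceed every negative across her cultures, she should report tissue factor staining as specific. If they do not, she should report that none was detected.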